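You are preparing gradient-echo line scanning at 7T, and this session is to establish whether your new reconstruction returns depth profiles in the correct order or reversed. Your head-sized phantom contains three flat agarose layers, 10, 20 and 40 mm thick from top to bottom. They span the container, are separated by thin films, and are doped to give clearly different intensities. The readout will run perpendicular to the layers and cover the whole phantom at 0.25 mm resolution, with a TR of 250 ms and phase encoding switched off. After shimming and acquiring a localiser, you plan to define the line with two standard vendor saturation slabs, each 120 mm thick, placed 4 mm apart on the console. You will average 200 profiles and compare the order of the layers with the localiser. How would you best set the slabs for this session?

A 4 mm gap is very narrow beside slabs 120 mm thick. The edge of a saturation band broadens with its thickness, so standard pulses could have transitions wider than the gap and suppress much of the intended line. At 7T, uneven transmit field will also leave some signal under the slabs. With phase encoding off, that residue is summed across the excited slice, and it could outweigh the signal from the line itself.

Would that change the order I read? The layers are flat, span the container and lie perpendicular to the readout. Agarose well to the side of the line therefore has the same layer at the same depth as agarose within it. Wherever the signal originates laterally, its boundaries fall at the same readout positions. Poor suppression can alter the heights of the three sections, but it cannot swap top and bottom.

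Brightness alone could mislead me, since a TR of 250 ms and the coil sensitivities may rank the layers differently from the localiser. Their thicknesses remove that ambiguity. They should occupy about 40, 80 and 160 samples, a sequence that is unmistakable when reversed. The films and residual field errors might blur or shift a boundary slightly, but after shimming they should come nowhere near making 10 mm resemble 40 mm. The readout covers the whole phantom, so wraparound will not rearrange the layers either. Averaging 200 profiles improves signal to noise about fourteenfold in 50 seconds, which should be ample for features this broad.

Thinner slabs, sharper pulses or a calibrated gap would matter if I needed to show that the signal came from a narrow column, as I would in curved cortex. This phantom cannot establish that, and tuning them now would spend scanner time without making the direction any clearer.

I am confident the session will settle the order. I will keep the two 120 mm slabs 4 mm apart, running parallel to the readout, and compare the profile with the localiser as planned.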